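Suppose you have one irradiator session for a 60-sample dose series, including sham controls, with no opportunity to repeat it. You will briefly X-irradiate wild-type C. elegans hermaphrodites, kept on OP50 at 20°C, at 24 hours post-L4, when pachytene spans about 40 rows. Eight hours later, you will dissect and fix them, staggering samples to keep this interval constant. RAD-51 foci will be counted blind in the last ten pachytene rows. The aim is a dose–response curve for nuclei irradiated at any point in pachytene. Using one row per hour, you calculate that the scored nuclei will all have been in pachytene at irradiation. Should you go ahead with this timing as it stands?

The last ten rows of a 40-row pachytene region are rows 31 to 40. At one row per hour, nuclei found there after eight hours were at about rows 23 to 32 during irradiation. This assumes that the quoted speed is roughly right, that irradiation does not greatly accelerate movement, and that the end of pachytene remains identifiable.

Speed is the least certain of these. For a scored nucleus to have been in the transition zone at exposure, it would have to cover about 30 rows in eight hours, nearly four times the assumed rate. The most plausible route is that damage-induced apoptosis clears late pachytene nuclei and draws younger ones forward. Yet even a doubled speed places the scored nuclei at rows 15 to 24, comfortably inside pachytene. Failure would require turnover of about three quarters of the region in eight hours, which is implausible in fed wild-type adults of this age at 20°C. Slower movement, or complete arrest, simply means that the nuclei started later in pachytene. A boundary shift of several rows also fits within the margin, and diplotene morphology still marks the proximal end.

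The scored nuclei will come from the middle to later part of the stage. That would matter for a comparison of substages, but the stated aim accepts exposure at any point in pachytene. Repair and apoptosis during the interval mean that the counts represent foci present in surviving nuclei at eight hours, which is the ordinary meaning of such a curve. The shams supply the background from programmed meiotic breaks, and staggering prevents the time needed for 60 dissections from becoming a difference in repair time.

The risk of scoring nuclei irradiated before pachytene is therefore very small, even for an unrepeatable session, and the experiment should go ahead with the timing as it stands.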